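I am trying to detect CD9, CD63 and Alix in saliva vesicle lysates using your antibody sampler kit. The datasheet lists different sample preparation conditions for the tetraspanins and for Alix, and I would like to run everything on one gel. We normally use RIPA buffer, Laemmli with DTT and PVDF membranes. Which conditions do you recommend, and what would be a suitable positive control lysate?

Use one gel, but prepare each lysate two ways, because many CD9 and CD63 antibodies recognise epitopes that DTT destroys. RIPA and PVDF are both fine.

- For CD9 and CD63, use Laemmli without reducing agent and heat at 70 °C for 10 minutes.
- For Alix, use Laemmli with 50 to 100 mM DTT at 95 °C for 5 minutes.

Follow the datasheet wherever it differs for your clones. Load 10 to 20 µg per lane on a 4 to 20% gel, leaving two empty lanes between sets because DTT diffuses, then cut the membrane for probing. Expect CD9 near 24 kDa, Alix near 95 kDa and CD63 as a 30 to 60 kDa smear.

HeLa lysate is a suitable positive control for all three, provided it contains no reducing agent before you split it.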